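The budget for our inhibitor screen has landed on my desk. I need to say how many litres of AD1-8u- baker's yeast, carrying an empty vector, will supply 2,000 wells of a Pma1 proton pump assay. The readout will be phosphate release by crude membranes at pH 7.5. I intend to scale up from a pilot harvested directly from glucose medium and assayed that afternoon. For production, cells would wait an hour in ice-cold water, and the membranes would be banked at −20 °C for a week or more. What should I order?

Crude AD1-8u- membranes have no detectable Pma1 activity at pH 7.5 once the cells have starved for an hour in ice-cold water and the membranes have spent four days at −20 °C. Glycerol at 20% doesn't save it. My pilot would therefore promise a signal that the bank couldn't deliver, and ordering extra medium wouldn't fix that.

Production has to match the pilot, with immediate harvest and no freezing. Dropping only the wait would still cost about half the activity in these cells.

In the pilot I'll test 3–10 µg of protein for 60 minutes at 30 °C. Pma1 activity is the rate with 40 µM oligomycin minus the rate with oligomycin plus 400 µM vanadate. I'll choose a load that clears replicate scatter and stays within the phosphate standards.

Litres needed then equal wells times micrograms per well, divided by micrograms of membrane protein recovered per litre, with an allowance for controls and waste.

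I'll split that volume across the screening days and budget for a fresh preparation each morning.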